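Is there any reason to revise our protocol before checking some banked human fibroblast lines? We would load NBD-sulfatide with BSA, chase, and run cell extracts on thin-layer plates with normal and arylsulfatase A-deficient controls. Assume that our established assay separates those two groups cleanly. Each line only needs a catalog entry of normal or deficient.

Product bands depend on how much label arrives and which fraction you sample. That matters when they are too faint to interpret. FuGENE HD delivers three to four times as much as BSA to deficient mouse astrocytoma cells, and human fibroblast products are much stronger in the chase medium than in extracts.

Your assay, though, already separates the only two categories you need. Brighter bands would put the same lines in the same groups. Keep your BSA loading and cell extracts, run the usual controls, and classify the lines.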